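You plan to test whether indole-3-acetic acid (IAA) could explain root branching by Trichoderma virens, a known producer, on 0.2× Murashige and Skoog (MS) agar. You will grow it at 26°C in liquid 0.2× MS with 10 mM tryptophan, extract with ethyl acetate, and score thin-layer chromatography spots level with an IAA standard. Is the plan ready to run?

Model answer: Precursor shortage is no concern with 10 mM tryptophan supplied. However, identity rests on distance travelled, and unrelated molecules can travel equally far, so a stranger gets the expected name. Isomers of an algal toxin inflate its measurement in this way by leaving a column together. Here, another fungal metabolite could pass for IAA and wrongly explain the branching.

The plan needs changing. For unknown reasons, established producers can make no detectable IAA in dilute MS while still stimulating roots. Grow the fungus in potato dextrose broth too, with and without tryptophan in both media. Accept a spot as probable IAA only if it matches the standard's colour after van Urk–Salkowski spraying and strengthens with tryptophan. Then test each extract for 24 hours on DR5::GUS auxin reporter seedlings, beside solvent and IAA controls.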